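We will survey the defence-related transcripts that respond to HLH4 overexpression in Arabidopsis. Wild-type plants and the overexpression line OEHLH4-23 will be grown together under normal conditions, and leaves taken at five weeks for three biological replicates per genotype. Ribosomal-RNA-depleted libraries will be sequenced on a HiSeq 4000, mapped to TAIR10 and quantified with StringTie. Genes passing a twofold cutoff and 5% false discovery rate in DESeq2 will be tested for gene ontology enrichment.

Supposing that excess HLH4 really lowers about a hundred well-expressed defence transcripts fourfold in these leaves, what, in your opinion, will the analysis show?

Let's start with the size of the signal. A fourfold fall is a log2 change of minus two, a full unit beyond our cutoff. Well-expressed transcripts carry little counting noise, so with ordinary variation among plants grown together, three replicates should detect most of them. We may lose a few of the more erratic defence genes.

Could the pipeline invent or erase that pattern? We would need a genotype-specific bias approaching twofold, concentrated on defence genes. Both genotypes share the library method and reference, and a hundred changing genes among many thousands will barely move DESeq2's normalisation. Provided we supply counts derived from StringTie, rather than FPKM or TPM, that is very unlikely.

Then we have the single transgenic line. Its insertion could disrupt a gene and add changes of its own. But to hide the effect we are supposing, it would have to raise those same transcripts about twofold or more, which would be quite a coincidence. A second line would help us attribute individual hits to HLH4, without changing our prediction.

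So we should see HLH4 strongly elevated and most of the hundred transcripts called as downregulated, with log2 changes near minus two. Testing the downregulated set against a background of leaf-expressed genes should give clear enrichment for defence response and related terms, probably alongside other HLH4 effects. That would show reduced defence transcript abundance, while leaving open whether the repression is direct.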